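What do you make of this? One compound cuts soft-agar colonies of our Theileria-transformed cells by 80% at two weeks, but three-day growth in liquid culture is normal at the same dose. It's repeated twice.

My best bet is a real effect on anchorage-independent growth, possibly through parasite loss. Forming a colony in agar demands survival and adhesion signalling that ordinary culture may not, so a compound can weaken the transformed phenotype without slowing division. Cells can also grow normally for days with a much depleted schizont, so first count parasite nuclei per cell on day 3 cytospins, scoring at least 50 cells per condition against vehicle and buparvaquone. Your assays also differ in duration and cell density, and I'd test both before claiming an anchorage effect.

The strongest alternative is a slow effect. The compound might gradually deplete the schizont, or slow growth too little to notice in three days. With daily doubling, about 15% fewer divisions leaves roughly a quarter as many cells after two weeks, which could put many colonies below your size cutoff. Treat a liquid culture for the full 14 days, splitting and redosing every two to three days, and plot cumulative doublings against vehicle. Repeat the parasite counts at days 7 and 14.

The other possibility is that sparse cells are more vulnerable, because they get less support from their neighbours' growth factors and more compound per cell. Alongside the long culture, plate 1, 3 and 10 cells per well in liquid, with and without compound, and score outgrowth at two weeks. Rescue by 30% conditioned medium would point towards secreted factors.

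If parasite counts fall while growth is still normal, you have antiparasitic activity, though the target could be in either host or parasite. If the long culture slows, you have a slow-acting growth inhibitor. If only the sparse cultures fail, it's affecting clonogenic survival. If both are normal, the anchorage interpretation stands, with or without parasite loss, and I'd follow with an agar dose-response and a Matrigel invasion assay. Reproducing it in methylcellulose would show that it isn't peculiar to agar, and lets you recover the cells easily.

Before setting anything up, look again at your existing plates or photographs and measure colony sizes. Lots of tiny colonies suggest slowed or delayed growth, whereas a few full-sized colonies among single cells suggest that most never got started.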